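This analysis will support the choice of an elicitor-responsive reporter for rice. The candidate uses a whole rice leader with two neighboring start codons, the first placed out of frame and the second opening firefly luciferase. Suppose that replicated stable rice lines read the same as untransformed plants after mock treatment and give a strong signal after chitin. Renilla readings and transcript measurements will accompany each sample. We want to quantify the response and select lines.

A lone frameshift can leave expression at rest, as it does with the PI4KIII β1 leader in agroinfiltrated Nicotiana benthamiana, where a stronger Kozak context and a spacer are added together. Here, resting signal is already at background in stable lines of the intended host, and induction is strong, so nothing needs correcting.

We will normalize firefly to Renilla, estimate the chitin-minus-mock difference for each line, and check that reporter mRNA stays level. We will retain the frameshift-only construct and advance the most consistently responding lines.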